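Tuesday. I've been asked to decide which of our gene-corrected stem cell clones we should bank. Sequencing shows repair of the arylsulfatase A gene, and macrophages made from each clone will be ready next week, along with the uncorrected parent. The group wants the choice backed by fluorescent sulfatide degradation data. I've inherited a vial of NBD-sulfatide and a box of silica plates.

My choice depends on seeing products reliably, so where will they be? They mostly leave the cells. If I extracted only pellets, I could reject a good clone, so I need the chase medium.

I also need enough substrate inside. Albumin is my habit, but sulfatide's negative charge means I can transfect it much as I would DNA, for perhaps three to four times the uptake. That margin isn't established in macrophages, so I'll first compare the carriers on viability and protein-normalized loading.

Each 35 mm dish will get 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and premixed with 1.5 µL FuGENE HD. I'll wash after 6 hours at 37 °C and collect the replacement medium 18 hours later. Then I'll bind its lipids to conditioned C18, rinse with 4 mM HCl, elute in chloroform/methanol (1:1), and dry them for TLC with standards.

Could the parent look corrected? Yes, because deficient macrophages still release free fatty acid. I'll require a galactosylceramide band before recommending any clone.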